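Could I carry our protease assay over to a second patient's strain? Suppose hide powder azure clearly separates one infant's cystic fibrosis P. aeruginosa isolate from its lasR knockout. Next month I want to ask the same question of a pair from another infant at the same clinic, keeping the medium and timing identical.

Validating once and reusing the assay is customary, but hide's success doesn't transfer between isolates, even from the same kind of infection. For reasons still unknown, it shows the lasR loss in some backgrounds and misses it in others, while casein and elastin expose those missed losses.

Run the second pair's density-matched filtrates on both hide and skim milk agar, with parent dilutions to verify the response. If both show a drop, continue with hide for that pair under those conditions. If only milk does, record the loss and use milk.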